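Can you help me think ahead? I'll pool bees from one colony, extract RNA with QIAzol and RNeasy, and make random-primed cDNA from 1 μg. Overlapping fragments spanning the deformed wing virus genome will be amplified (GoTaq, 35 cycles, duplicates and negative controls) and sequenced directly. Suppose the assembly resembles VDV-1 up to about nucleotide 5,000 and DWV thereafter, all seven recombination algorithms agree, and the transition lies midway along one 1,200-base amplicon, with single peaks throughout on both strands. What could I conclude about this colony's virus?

With pooled bees and a tiled assembly, the first thing to consider is whether both parental viruses were present and different primer pairs picked out different ones. That could create a false recombinant, and agreement among seven algorithms would not exclude it, because they all analyse the same assembled sequence.

Such an artefact would put the switch where two amplicons meet. Yours lies midway through a single amplicon, with roughly 600 bases of VDV-1 sequence followed by roughly 600 of DWV, read on both strands. Joining fragments cannot produce that. If those primers had amplified both parents, you would see double peaks at the many positions where they differ, and if they had amplified only one, there would be no switch.

Template switching during reverse transcription or PCR can make chimeras, but these are usually a minority with scattered crossover points. They would not plausibly give one clean transition in directly sequenced bulk product. The junction was therefore present in the bees' viral RNA.

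You could conclude that the colony carries a VDV-1/DWV recombinant, with VDV-1-like sequence on the 5′ side, including the capsid genes, and DWV-like sequence across most of the nonstructural region. The breakpoint lies near nucleotide 5,000, between the last VDV-1-specific and first DWV-specific sites. It is the predominant form amplified from your pool, although direct sequencing would miss variants below roughly 10 to 20%.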